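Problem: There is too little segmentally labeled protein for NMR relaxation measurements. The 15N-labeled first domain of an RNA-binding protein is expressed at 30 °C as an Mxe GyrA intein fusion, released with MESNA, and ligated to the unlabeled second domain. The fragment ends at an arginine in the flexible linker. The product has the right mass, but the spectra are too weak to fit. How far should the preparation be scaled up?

Check the junction before ordering more isotope. Cleavage tables favor Arg, Lys and Gln, but these junctions can also hydrolyze inside the cell. At this temperature, up to about half the fragment may already be unable to ligate at harvest.

Diagnosis: Run freshly harvested cells on a thiol-free gel. Divide the free intein and fusion band intensities by their respective masses. The intein's share of the corrected total is the fraction lost.

Remedy: End the fragment at a linker glycine, substituting one if tolerated, and clone a backup junction. Despite its poor reputation, Gly tends to lose a tenth or less and still releases plenty of thioester. Bind to chitin without thiols, then cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Growing the Arg construct at 18 °C can also limit hydrolysis, but costs expression.

Verification: Experience with Gly differs between laboratories, so test it unlabeled at 25 °C for six hours. Ligate near 1 mM, confirm RNA binding, and scale from that yield.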